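Dividing a calcium response by resting fluorescence is meant to cancel differences in how much indicator cells make. In faintly labelled adrenal cells it can fail, probably because much of the resting light is the cell's own. The general difficulty, as I read it, is that background can be minor in one sample and dominant in the next.

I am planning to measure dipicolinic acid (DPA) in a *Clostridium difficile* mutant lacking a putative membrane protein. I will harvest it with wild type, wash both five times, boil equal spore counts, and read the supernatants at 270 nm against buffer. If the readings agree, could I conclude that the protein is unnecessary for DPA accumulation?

Wild type may resemble the bright cell, where the target dominates, and my mutant the faint one, where other substances do. But whereas the cells' background would exaggerate a difference, extra absorbance could conceal one, and I would wrongly dismiss the protein.

I could not draw that conclusion. Nearly DPA-free spores can exceed wild-type A270 before boiling and change little afterward. I need three preparations per strain, each split between an hour's boiling and an hour at 37°C, so that each supplies its own subtraction. I will claim normal content only if terbium fluorescence on both supernatants, read against DPA standards, shows wild-type release per spore.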